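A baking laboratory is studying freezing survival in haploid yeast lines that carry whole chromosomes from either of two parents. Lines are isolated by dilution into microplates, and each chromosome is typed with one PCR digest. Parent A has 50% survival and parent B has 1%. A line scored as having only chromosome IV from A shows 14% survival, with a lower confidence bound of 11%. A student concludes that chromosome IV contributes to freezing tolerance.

Question 1: Could this result arise if chromosome IV did nothing?

Yes. The well might have received a second, tolerant cell carrying other A chromosomes. Its descendants would need to make up f = (observed − low)/(high − low) = (11 − 1)/(50 − 1), or about 20%. Biased amplification or dim bands could hide that much. Only a detection limit clearly below this, measured on known mixtures, would exclude it.

Question 2: Which two checks should come first?

Sequence the culture that was tested, alongside both parents, and search the reads for both alleles at multiple sites on each chromosome. Then streak for single colonies, genotype several and freeze each. A mixture predicts mostly sensitive colonies and some tolerant ones, so pick enough to catch a minority. A pure line predicts about 14% survival throughout.

Question 3: If the colonies all agree, is the student right?

Not necessarily, because all could have inherited a mutation invisible to the digest. List differences from the parents, and test independently built lines and the opposite substitution. The conclusion holds when tolerance reliably accompanies chromosome IV.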